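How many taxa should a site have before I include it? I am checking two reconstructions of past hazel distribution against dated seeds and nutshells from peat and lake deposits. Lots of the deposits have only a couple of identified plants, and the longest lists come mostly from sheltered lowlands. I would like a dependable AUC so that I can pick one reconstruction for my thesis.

Compare both reconstructions at several minimums and see whether the same one wins. With thresholds fixed on modern data, start with all deposits and increase the minimum singly to five or ten, reporting counts and prevalence and stopping if presences or absences become scarce.

Don't count on AUC improving. Your rich lowland deposits probably look suitable even where hazel is missing, so filtering can reduce specificity and AUC while lifting sensitivity and precision. Evidence is sparse, so check whether rich hazel-free deposits are predicted suitable more often than poor ones.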